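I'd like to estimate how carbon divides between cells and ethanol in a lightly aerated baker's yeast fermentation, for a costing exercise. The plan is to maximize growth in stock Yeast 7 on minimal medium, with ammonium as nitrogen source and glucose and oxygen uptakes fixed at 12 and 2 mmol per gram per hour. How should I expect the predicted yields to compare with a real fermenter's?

The familiar objection is that many yeast models won't grow anaerobically on minimal medium, but you are supplying oxygen, so that doesn't apply.

More relevant is that you are asking for the best possible performance with one input abundant and another scarce. Under that imbalance, even a small mistake in a network becomes valuable if it substitutes for the scarce input, and an optimization will use it as far as it can.

Here oxygen is scarce, at one molecule for every six of glucose, and the mistake is a known one. Yeast 7 includes a mitochondrial aspartate transport reaction, r_1117, that doesn't match the documented functions of its assigned protein. It permits a loop that raises growth, probably by generating energy without respiration. Expect the biomass yield to be too high. Since carbon input is fixed, too little is left for other products, so I would suspect the ethanol yield of being low, though that needs checking against a measurement.

Before costing anything, keep r_1714 at -12 and r_1992 at -2, and also set the bounds of r_1117 to (0, 0). Leave the aspartate-glutamate exchanger as it is. Compare the result with measured growth under similar uptakes, and include a well-aerated condition as a reference. If only the low-oxygen prediction is still high, hold growth at its optimum, minimize the sum of absolute fluxes, and examine internal fluxes far above 12. Block any unsupported loop reactions one by one, and postpone changes to ATP maintenance until that search is finished.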